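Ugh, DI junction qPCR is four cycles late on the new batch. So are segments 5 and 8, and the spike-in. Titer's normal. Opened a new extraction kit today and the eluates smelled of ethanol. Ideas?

It's almost certainly the extraction, most likely ethanol carryover inhibiting the RT or PCR. The spike-in shifted with everything else and the titer is normal, so the batch is probably fine.

Run an eluate neat and at 1:10, diluting before RT, alongside an old good RNA. Clean samples shift about 3.3 cycles, so a much smaller gap means inhibition. A normal gap points to poor recovery, so check that the new wash buffers got the right amount of ethanol and that any carrier RNA went in. If the old RNA is late too, replace the reaction reagents.

Re-extract with a two-minute, full-speed dry spin in a fresh collection tube, then leave the columns open briefly before eluting. If it's still late, try another kit lot. Don't report copy numbers from today's run.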